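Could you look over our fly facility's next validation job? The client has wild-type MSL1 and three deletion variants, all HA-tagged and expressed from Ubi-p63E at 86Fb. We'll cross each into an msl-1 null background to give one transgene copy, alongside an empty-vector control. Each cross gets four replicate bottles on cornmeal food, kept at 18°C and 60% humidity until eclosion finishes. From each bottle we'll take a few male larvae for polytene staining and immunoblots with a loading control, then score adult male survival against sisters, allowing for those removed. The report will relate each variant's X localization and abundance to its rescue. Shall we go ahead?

Your comparisons are well matched. All four proteins share a tag, promoter, landing site and copy number, so position and dosage are unlikely to masquerade as effects of a deletion. If the tag or Ubi-p63E expression compromises rescue, the wild-type construct will reveal it, while the empty vector shows whether any null males escape. A deletion could destabilize the protein, but your immunoblots are there to catch that.

Sisters would be a misleading denominator if the transgenes harmed females. That seems unlikely here, because females repress MSL2, and supplying MSL1 alone should not assemble a compensation complex on their X chromosomes. Partly rescued males may develop more slowly than their sisters, especially at 18°C, but scoring until eclosion finishes keeps delay from being counted as death. You have also allowed for the larvae removed, and four bottles will show variation from crowding or food. Rescue might differ at 25°C, although every construct faces the same conditions and the cooler temperature favors good polytene spreads.

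The sampled larvae do need to be the same genotype as the scored adults, since endogenous MSL1 in a heterozygote could help a variant reach the X. I take the usual larval identification of nulls to be part of your crossing scheme. Variants that fail to rescue may give sickly larvae and poorer spreads, but null males generally reach the third instar, so I would expect usable material. If a variant proves both scarce and poorly localized, the data may not tell you which defect came first, though that still supports the report you have promised, which relates those properties to rescue.

Yes, go ahead as planned.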